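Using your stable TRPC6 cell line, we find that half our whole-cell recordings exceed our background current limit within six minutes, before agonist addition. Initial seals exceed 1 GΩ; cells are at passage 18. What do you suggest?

The likeliest cause is an endogenous current developing during dialysis, although basal TRPC6 activity is also possible. Compare ramps from −100 to +100 mV at break-in and six minutes:

1. Steep outward rectification suggests TRPM7. Include 4 mM MgATP and about 1 mM free magnesium internally.
2. Moderate rectification suggests chloride current, even without swelling. Keep the internal 10–20 mOsm below the bath. It may persist despite this and chloride replacement, since substitutes also permeate. If so, try 10–20 µM DCPIB, checking that it spares TRPC6.
3. Double rectification blocked by 1 µM SAR7334 indicates TRPC6. Buffer internal calcium with 10 mM EGTA, perfuse gently and reduce induction, if applicable.
4. Linear current reversing at 0 mV suggests seal deterioration. Check pipette drift and harvest cells more gently.

If the background persists, compare an earlier passage and parental cells, then send us the traces, solution recipes and lot number.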